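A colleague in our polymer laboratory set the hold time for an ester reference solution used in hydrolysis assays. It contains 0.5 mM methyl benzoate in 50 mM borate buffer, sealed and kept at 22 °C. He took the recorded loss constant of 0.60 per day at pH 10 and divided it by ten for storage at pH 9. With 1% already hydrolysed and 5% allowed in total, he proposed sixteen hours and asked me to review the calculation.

His approach is sound. There is a nearby case in which I would reject it: polymers of 2-(dimethylamino)ethyl acrylate gain much less protection from lower pH than the hydroxide concentration suggests. Their esters lie among many amino groups, which probably alter the local environment. Their hydrolysis also slows as it proceeds, probably because carboxylates accumulate on the chain. Those materials need separate early and late rates measured at the storage pH.

This solution contains methyl benzoate, a small, neutral ester with no neighbouring amines. Its products disperse into the solution, so no charge builds up beside the remaining esters. A single first-order rate is appropriate, and I checked his answer in the ordinary way.

1. Confirm that the conditions suit the scaling. Hydroxide attack dominates at both pH 10 and pH 9, the temperature is unchanged, and the buffer is in hundredfold excess over the ester.
2. Scale the constant using k = k_ref × 10^(pH − pH_ref). This gives 0.60 × 0.1, or 0.060 per day.
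3. Convert the permitted loss to a first-order allowance. For 5%, −ln(0.95) is 0.0513.
4. Subtract what has already been used. The existing 1% accounts for about 0.0101, leaving 0.0412.
5. Divide the remainder by the rate constant. The result is 0.69 days, or about sixteen and a half hours.
6. Round down, and record the pH, temperature and starting time on the label. The clock starts when the 1% reading was taken.

The usual pH check on preparation is sufficient, and the vial should stay sealed. There is no reason to commission a week of NMR measurements or to fit a second phase. I would approve the sixteen-hour limit as written.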